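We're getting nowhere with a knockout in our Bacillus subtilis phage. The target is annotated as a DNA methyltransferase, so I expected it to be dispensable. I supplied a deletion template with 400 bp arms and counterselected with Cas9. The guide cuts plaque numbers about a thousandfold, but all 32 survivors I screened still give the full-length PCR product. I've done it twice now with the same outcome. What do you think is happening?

Your survivors are probably Cas9 escape mutants, and at one in a thousand they could easily hide rare recombinants. Sequence across the target in six to eight. PAM or seed mutations call for a new guide, ideally two together, while intact targets suggest leaky selection, so replate on the Cas9 strain. Also confirm that the deletion removes the protospacer.

The gene could also be essential. Some phage methyltransferases protect against host restriction or support replication or packaging, and some are really involved in making modified bases. If every escaper preserves the reading frame, that's a hint.

The quickest way to separate these is to grow the phage on the donor strain without Cas9, then PCR the lysate with one primer spanning the deletion junction and one outside the arms, using donor plasmid mixed with wild-type phage as a control. No product suggests poor recombination, so extend the arms to about 1 kb. A product that disappears on passage without donor suggests the deletion forms but is costly.

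For the next attempt, select in parallel on a host expressing a recoded, guide-resistant copy of the gene, and pick tiny plaques too. Mutants that grow only there show it's needed, and a restriction-deficient host will test why. If complementation fails, try an early stop codon, since the deletion may disrupt a neighbouring gene. If the gene does prove essential, check that its neighbours and HHpred structure matches fit a methyltransferase, since even a strong database hit can carry the wrong name.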